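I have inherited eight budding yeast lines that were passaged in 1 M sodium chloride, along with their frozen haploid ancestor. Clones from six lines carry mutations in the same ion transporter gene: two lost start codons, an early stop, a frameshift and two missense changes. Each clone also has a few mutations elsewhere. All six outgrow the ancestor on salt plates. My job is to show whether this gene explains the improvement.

The natural first move is to knock the gene out, since four of these mutations look like nulls. But I only know that they look that way. A downstream start or a shortened protein might leave residual or altered activity. The deletion could even be salt sensitive while the evolved alleles confer resistance, and I would then discard the right gene.

So the strains I most need carry the exact evolved changes. If I can afford only one round of construction, it goes to them.

I will choose a start loss, the early stop and a missense allele, and introduce each at the native locus of the ancestor, leaving all other coding and regulatory sequence intact. Any marker goes into the same position in my wild-type control. A deletion can come along as a comparator.

Next I will spot tenfold dilutions of the ancestor, reconstructions, evolved clones and deletion together on the original 1 M salt medium, and on unstressed medium to reveal general growth defects. Could lithium plates or a sodium exporter reporter save time? No, because a deletion can match evolved alleles on both and still behave oppositely on salt.

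A reconstruction that matches its evolved clone shows that the allele is sufficient. I will call it equivalent to a deletion only if those two also match on salt.

For an independent check, I will backcross the evolved clones. Two resistant spores per tetrad indicate one locus. In sequenced pools of about twenty resistant and twenty sensitive spore clones, a causal or tightly linked variant should approach 100% and 0% of reads respectively, with unlinked passengers near 50%. The cross can also locate other contributors if a reconstruction falls short. I will score the heterozygous diploid too, though recessiveness would not prove complete loss.

Deletions often do mimic such alleles, and evidence for reversal is too narrow to give me odds. My plates will have to settle it.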